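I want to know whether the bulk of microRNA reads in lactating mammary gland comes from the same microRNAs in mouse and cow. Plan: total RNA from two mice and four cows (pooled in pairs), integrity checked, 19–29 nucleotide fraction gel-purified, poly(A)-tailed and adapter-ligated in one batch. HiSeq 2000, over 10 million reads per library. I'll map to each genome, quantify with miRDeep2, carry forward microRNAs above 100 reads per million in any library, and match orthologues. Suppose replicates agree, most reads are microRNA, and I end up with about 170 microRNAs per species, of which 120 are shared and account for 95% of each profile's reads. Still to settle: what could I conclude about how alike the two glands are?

My first thought is whether the cut-off discards much of the pool. Each excluded microRNA contributes at most 0.01% of reads, so losing 10% would take a thousand sitting right at the threshold. Most lie far below it, and 500 averaging 10 reads per million would total roughly 0.5%, which changes nothing.

What else does the handling do? Extraction and precipitation can lose low-GC microRNAs, though mainly from scant input, unlike mammary tissue. The gel also admits fragments of abundant milk transcripts, but my reads are mostly microRNA. Poly(A) polymerase blurs terminal adenosines and disfavours methylated ends, yet mammalian microRNAs are generally unmethylated there and remain identifiable. Ligase favours certain sequences, so identical orthologues share a bias even within one batch. That can distort individual abundances severalfold or more and flatter a correlation. However, the unshared 5% would need about twentyfold collective under-recovery to make up half the molecules, and I see no reason for such selectivity.

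I can conclude that the bulk of microRNA reads in both lactating glands comes from the same 120 microRNAs, with the unshared ones contributing little. That doesn't establish matching proportions or targets, or that the unshared ones are absent from the other species.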